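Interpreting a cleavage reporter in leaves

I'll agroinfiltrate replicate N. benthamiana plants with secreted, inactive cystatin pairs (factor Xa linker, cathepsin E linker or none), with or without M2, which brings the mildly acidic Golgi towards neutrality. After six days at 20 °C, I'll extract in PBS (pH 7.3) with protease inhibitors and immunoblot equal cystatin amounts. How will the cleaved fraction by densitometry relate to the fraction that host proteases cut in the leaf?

A misleading result with a clean linker-free control would require something that breaks only the linkers, or removes fragments selectively. Spontaneous hydrolysis could escape that control, but it would need a half-life of days to weeks to matter. Ordinary peptide bonds last years at 20 °C between mildly acidic and neutral pH, and the usual factor Xa and cathepsin E recognition sequences are not especially labile. The shift caused by M2 should therefore produce negligible chemical cleavage.

Proteolysis after grinding would also spare the control. However, brief, cold handling with inhibitors offers little opportunity compared with days in the leaf, and pH 7.3 further suppresses acidic vacuolar proteases. Selective loss of fragments would cause underestimation, but cleavage releases compact, folded cystatin domains that should persist and extract much like the fusion.

The cleaved fraction should therefore approximate the fraction of accumulated reporter cut by host proteases in the leaf. It is calculated as monomer signal divided by monomer plus intact fusion signal, using unsaturated bands. The value includes cutting anywhere along the secretory route, including the apoplast, and a change with M2 can reasonably be read as altered host proteolysis of that linker.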